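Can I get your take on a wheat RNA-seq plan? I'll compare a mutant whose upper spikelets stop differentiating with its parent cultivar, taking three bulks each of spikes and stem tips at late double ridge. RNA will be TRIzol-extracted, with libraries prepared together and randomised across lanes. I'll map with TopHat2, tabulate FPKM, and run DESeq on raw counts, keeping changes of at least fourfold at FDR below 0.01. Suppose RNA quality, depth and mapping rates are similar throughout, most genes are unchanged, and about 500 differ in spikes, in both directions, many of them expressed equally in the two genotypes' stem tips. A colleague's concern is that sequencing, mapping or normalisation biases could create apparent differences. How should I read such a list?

Read it as a credible list of genes whose transcript abundance differs between mutant and parent spikes at late double ridge. Technical bias is very unlikely to explain the pattern you describe.

For your colleague's concern to change that reading, a bias would have to track genotype across the replicate bulks and reach fourfold. Preparing libraries together and randomising lanes leaves little opportunity for that, and similar RNA quality, depth and mapping rates remove the other obvious routes. Gene length and GC content affect counts, but you are comparing each gene with itself, so those effects largely cancel.

Normalisation is on firm ground too. DESeq's scaling works well when most genes are unchanged, as they are here. A wrong scaling factor would shift the bulk of genes in one direction, whereas you have a few hundred moving strongly both ways against a stable background. The weaknesses of FPKM don't enter the test, because you are using raw counts.

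Mapping deserves a moment's thought in wheat, since reads can be misassigned among homoeologues. However, a mutant and its parent share nearly all their sequence and go through the same pipeline, so they should suffer much the same errors. A sequence difference that impaired mapping in one genotype would also do so in its stem tips. Genes expressed equally there, yet at least fourfold apart in spikes, are therefore particularly hard to explain as mapping artefacts.

You can go on to interpret the list biologically. It describes the mutant spike's altered expression programme, including downstream consequences of the arrest, and the genes unchanged in stem tips are the ones whose response is specific to the spike among the tissues you sampled. I would start with the meristem regulators, transcription factors and hormone pathway genes in that subset.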